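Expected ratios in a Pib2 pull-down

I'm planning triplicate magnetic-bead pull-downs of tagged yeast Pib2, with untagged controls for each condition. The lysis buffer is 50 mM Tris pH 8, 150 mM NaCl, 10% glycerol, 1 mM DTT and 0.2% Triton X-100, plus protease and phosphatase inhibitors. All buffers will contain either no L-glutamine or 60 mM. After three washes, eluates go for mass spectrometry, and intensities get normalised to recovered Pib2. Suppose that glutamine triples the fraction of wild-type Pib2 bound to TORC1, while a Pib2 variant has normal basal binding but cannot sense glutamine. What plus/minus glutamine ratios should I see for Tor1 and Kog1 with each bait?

Once you normalise to recovered Pib2, the Tor1 and Kog1 intensities report how much TORC1 stays attached per unit of bait. Each protein's response in the mass spectrometer cancels when you compare it with itself across conditions, so the ratios should follow the change in bound fraction, provided the complexes survive similarly in both.

One way to lose that correspondence would be for glutamine to come off during the washes, letting the extra complexes fall apart. A weakly bound metabolite would leave quickly, but you have 60 mM in every buffer, so the stimulus is maintained throughout. Conversely, the cells' own glutamine could raise binding in the minus sample. It would have to stay near an activating concentration to matter, which is unlikely after dilution into lysis buffer and three glutamine-free washes.

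I also considered whether Triton could loosen TORC1 or its contact with Pib2. Losing the same proportion in both conditions would reduce the signal without changing the ratio. To alter the answer, the detergent would have to strip one state preferentially or push recovery down to background, and there is no particular reason to expect either for the yeast complex at 0.2%. Your untagged controls will show how far above background you are. Subtract that background before normalising to bait, since it would otherwise pull the ratios towards one.

With wild-type Pib2, you should see plus/minus glutamine ratios of about 3 for both Tor1 and Kog1, or about 1.6 on a log2 scale. With the sensing-defective variant, both should be about 1, or 0 on a log2 scale. The variant should still enrich both proteins over the untagged control in either condition, at roughly the level of wild type without glutamine.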